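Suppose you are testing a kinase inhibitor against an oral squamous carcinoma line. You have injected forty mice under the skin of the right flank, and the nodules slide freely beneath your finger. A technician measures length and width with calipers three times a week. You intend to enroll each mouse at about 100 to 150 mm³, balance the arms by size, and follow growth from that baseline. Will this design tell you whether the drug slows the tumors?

Ask yourselves what sits between the caliper jaws. Had these cells gone into the cheek, a small tumor would be buried in muscle, and you would be measuring that muscle too. A reading of 100 mm³ there can mean almost no tumor, however carefully you repeat it. You would need imaged baselines, or else you would randomize on a fixed day and give up fold-change.

But these tumors are under the skin of the flank, and they move freely. The jaws close on the nodule and a thin covering of skin. The oral origin of the cells makes no difference, because the trouble comes from the anatomy of the implantation site.

So go ahead as planned. Calculate volume as length × width²/2, taking the shorter dimension as the width. A nodule of 8 by 6 mm comes to 144 mm³ and qualifies. Randomize among mice with similar volumes, keep the technician unaware of treatment, and compare the growth curves. Calipers are a reasonable tool for this job, and you have no need to book a scanner.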